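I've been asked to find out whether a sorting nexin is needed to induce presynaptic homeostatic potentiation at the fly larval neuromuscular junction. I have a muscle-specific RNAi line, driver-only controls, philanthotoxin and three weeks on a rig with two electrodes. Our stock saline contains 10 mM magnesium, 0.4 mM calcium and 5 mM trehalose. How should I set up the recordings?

If I simply use the stock, I'll be judging two genotypes at one inherited setting. Altering a system can move the range in which it works, so whichever version lies further from the default gets underrated. Chemists meet this when they compare photocatalysts in the DMSO-rich solvent that suits iridium complexes. Deazaflavin decomposes faster there, and looks weaker than it is in aqueous buffer.

My equivalent of that solvent is 0.4 mM calcium, far below the assumed physiological 1.5 mM. The knockdown might induce potentiation but be unable to express it in my bath, and I'd mistakenly announce an induction gene.

Complete failure in low calcium can vanish at 1.5 mM, even with a muscle-only knockdown and normal baseline transmission. That is known for just one pathway, and nobody knows why, so I must test mine.

I'll record both genotypes, with and without toxin, at 0.4 and 1.5 mM, using two-electrode voltage clamp and constant magnesium. If miniatures halve, full compensation should double quantal content. If only the low-calcium knockdown fails, I'll incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation then would argue for intact induction, and I'd report calcium-sensitive expression.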